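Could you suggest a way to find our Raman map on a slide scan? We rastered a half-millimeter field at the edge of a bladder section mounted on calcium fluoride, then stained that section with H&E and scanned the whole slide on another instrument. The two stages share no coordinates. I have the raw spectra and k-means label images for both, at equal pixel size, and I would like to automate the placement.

The standard choice, maximizing mutual information (MI), credits tissue lying on bare substrate, so partly empty windows can win even when background has its own class. Label background in both images, using unnormalized Raman tissue signal and near-white stain pixels. Then maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), starting with α = 0.25. Take b as the fraction blank in both images and m as the fraction blank in only one, omitting the last term when b = 0. Tissue clusters still pair freely. Experience comes from infrared, so check internal structures in your overlay.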